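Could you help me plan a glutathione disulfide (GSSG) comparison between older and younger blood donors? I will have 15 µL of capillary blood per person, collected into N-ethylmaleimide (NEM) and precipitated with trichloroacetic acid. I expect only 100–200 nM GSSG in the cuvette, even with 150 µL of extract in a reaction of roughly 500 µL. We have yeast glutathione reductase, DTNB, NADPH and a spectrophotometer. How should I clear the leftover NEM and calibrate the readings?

Most people would reach for dichloromethane and read the samples against standards in buffer. At your extract fraction, that would make donors read about twofold low, because the extraction slows the reductase, most likely through solvent carried in the aqueous phase. Treating standards the same way fixes the calibration but still wastes half of a small signal. Chloroform loses more, and ethyl acetate loses most of it.

Use 1-octanol, which is almost insoluble in water and leaves roughly 95% of the activity.

1. Give each 150 µL supernatant three washes with 750 µL of octanol. For each wash, shake for two minutes, centrifuge for 30 seconds at 10,000 × g, and remove the upper phase.
2. Without evaporating, combine the lower phase with 350 µL of 0.2 M phosphate, pH 7.4, and 5 µL of 2 M Tris base.
3. Assay samples and identically washed standards at one temperature. Divide blank-corrected rates by the calibration slope and correct for dilution.

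Support for the solvent ranking is limited, so confirm beforehand that a washed standard runs nearly as fast as an untreated one.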